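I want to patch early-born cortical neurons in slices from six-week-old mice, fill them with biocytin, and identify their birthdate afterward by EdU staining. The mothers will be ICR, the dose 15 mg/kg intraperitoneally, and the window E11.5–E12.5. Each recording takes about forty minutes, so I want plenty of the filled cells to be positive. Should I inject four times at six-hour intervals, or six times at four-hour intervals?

Both options buy labeled cells by repeatedly treating an animal whose young you need much later. In such a design, the yield is the fraction of cells marked multiplied by the number of subjects left. Extra treatments can improve the first term only up to a ceiling, while they may drive the second toward zero.

For you, those terms are the chance that a patched neuron contains EdU and the number of mice that reach the rig. Closer injections might improve the chance somewhat, but in your window they leave almost every pup stillborn or abandoned. You would lose the recordings altogether. If you've heard that four-hour spacing works, that holds for E10.5–E11.5, where about 60% of pups grow up. Tolerance seems to change with embryonic stage, for reasons nobody has established.

Take the six-hour schedule, because getting pups through birth is the tighter constraint. Inject at noon on E11.5, then at 18:00, midnight and 06:00, for 60 mg/kg in total. That gives viable offspring and roughly five times the subplate labeling of one pulse. Rear a pilot litter before booking the rig, noting stillbirths and abandonment, and measure the labeled fraction in your target layer. Some neurons born that day may escape labeling, so use positive cells as your identified group without assuming that every negative cell was born at another time.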